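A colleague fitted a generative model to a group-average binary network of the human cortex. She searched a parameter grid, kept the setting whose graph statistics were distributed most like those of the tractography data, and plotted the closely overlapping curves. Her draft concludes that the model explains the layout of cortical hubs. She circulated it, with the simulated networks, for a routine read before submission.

The conclusion needs evidence about where the edges land. Overlapping curves give a low max(KS), the worst cumulative-distribution discrepancy among degree, clustering, betweenness and edge length. That mostly vouches for short connections. Swapping those for others of equal length disrupts clustering and raises the score. Swapping long connections raises it less, while doing more to change which regions are hubs.

My main request is a table with rows for edges under 30 mm, from 30 to 90 mm and over 90 mm. Each row should give the share of real edges reproduced and the share of simulated edges that are false. A well-scoring model can capture most short edges and miss nine in ten long ones.

She should then rank-correlate simulated and observed regional degrees. Both that correlation and max(KS) should reach the range between real individuals at her parcellation and density.

If these checks fail, the hub claim should go. Choosing different networks from the same simulations is unlikely to rescue it, although she can still report matching distributions.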